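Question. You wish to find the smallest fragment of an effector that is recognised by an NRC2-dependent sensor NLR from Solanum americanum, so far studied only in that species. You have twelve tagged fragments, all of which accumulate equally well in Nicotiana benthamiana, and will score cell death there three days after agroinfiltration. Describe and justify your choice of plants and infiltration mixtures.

Model answer. Unstable fragments are the usual concern in a deletion series, but these all accumulate equally.

More important is that the sensor is leaving its native partners. A detector connected to an unfamiliar relay may trip it with no input, so that the output stops reporting detection. Here the relay consists of N. benthamiana's NRC helpers. If the sensor trips them, all twelve fragments will appear active, and the shortest will be wrongly declared sufficient.

A transferred sensor can activate these helpers without any effector, even from a weaker promoter. I would therefore express it alone in wild-type and nrc2/3/4 plants. If wild type stays healthy and responds when full-length effector is included, it will serve. Death in wild type only means that the helpers need replacing. In the knockout, I would confirm that S. americanum NRC2 is quiet with and without the sensor, and supports a known compatible pair. I would then co-deliver sensor, that helper and one fragment per spot at an OD600 of 0.2, using sensor plus helper as the negative control.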